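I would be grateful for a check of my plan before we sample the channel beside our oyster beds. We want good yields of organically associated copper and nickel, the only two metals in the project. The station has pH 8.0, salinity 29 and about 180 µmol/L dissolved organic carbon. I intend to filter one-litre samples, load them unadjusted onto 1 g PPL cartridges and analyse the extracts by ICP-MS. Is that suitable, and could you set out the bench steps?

Yes, load them at their natural pH. That choice sacrifices yield in fresh river water, where acidifying to pH 2 protonates ligands that would otherwise escape and roughly quadruples carbon retention. The gain there exceeds the loss from dissociation, giving about twice the copper and nickel and still larger increases in cobalt and chromium.

Your salinity is 29, however. From about 17 upwards, natural pH can be expected to recover as much copper and nickel or more. Cobalt would generally still favour acid, but you are not measuring it. You can proceed as follows.

1. Filter the water with trace-metal-clean equipment, reserving portions for organic carbon and total dissolved metals.
2. Prepare each cartridge with methanol and then ultrapure water.
3. Pass the unadjusted litre through slowly. Its 0.18 mmol of carbon is well within the roughly 1 mmol that a gram of sorbent can take.
4. Wash out the sea salt with at least two cartridge volumes of ultrapure water, then dry the sorbent with nitrogen.
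5. Collect the extract in a tared vial using at least 5 mL methanol, and convert its mass to volume.
6. Take a measured portion to complete dryness. Dissolve the residue in 1 M nitric acid with rhodium as the internal standard, and sonicate for 10–15 minutes before ICP-MS.
7. Process replicate samples and procedural blanks alongside, and correct each metal for its blank.
8. Work out recovery by dividing the metal in the whole extract by the total dissolved metal you loaded.

Expect the cartridge to collect only part of each metal, since many ligands are not retained. Present the values as copper and nickel extractable by PPL at natural pH, and give the pH and salinity with them.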